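A tool meant to reach every cell of a type often skips some, and their contribution then gets written off. I've been reading about this in flies, where the repressor GAL80 is used to keep selected neurons out of a genetic manipulation. Some escape, probably through having too little repressor, and can still cause the effect. Which ones escape depends on the constructs paired, so each combination needs checking with independent markers.

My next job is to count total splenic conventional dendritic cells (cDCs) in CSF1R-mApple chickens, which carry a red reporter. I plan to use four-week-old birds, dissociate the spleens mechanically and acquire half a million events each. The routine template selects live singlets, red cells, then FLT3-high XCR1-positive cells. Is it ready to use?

I would be letting a construct decide who belongs to a population, so anything it skipped would go unseen. The red reporter is my GAL80, and non-red cDCs would be my escaping neurons. My totals would come out low. Unlike the fly workers, though, I needn't improve the construct, because I can count without it.

There is a closer warning too. In CSF1R-eGFP chickens, about a fifth of splenic cDCs show little or no reporter while displaying as much surface CSF1R as the rest. That is unexplained, and I can't assume that the red line has the same gap, or any.

I'll therefore move the red gate to the end. My total will be the FLT3-high XCR1-positive cluster drawn from all live singlets. Within it, I'll score mApple in each bird against a non-transgenic control, which should show whether this reporter misses cDCs as well.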